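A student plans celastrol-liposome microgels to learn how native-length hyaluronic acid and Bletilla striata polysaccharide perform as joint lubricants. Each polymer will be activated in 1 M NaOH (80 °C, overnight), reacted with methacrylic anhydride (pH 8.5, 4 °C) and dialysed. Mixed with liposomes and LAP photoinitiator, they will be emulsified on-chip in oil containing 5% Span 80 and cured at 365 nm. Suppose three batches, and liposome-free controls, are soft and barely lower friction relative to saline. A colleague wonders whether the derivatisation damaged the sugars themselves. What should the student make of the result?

The liposome-free controls fail too, and three batches agree, which points to something systematic in the polymer network. Could the derivatisation have damaged the sugars? Methacrylic anhydride at pH 8.5 and 4 °C is mild, esterifying hydroxyl groups while leaving the rings intact. The activation step is far harsher. Overnight in 1 M NaOH at 80 °C, hyaluronic acid undergoes extensive backbone cleavage and loses some N-acetyl groups. The Bletilla glucomannan will lose its O-acetyl groups and be shortened by peeling from its reducing ends, although the extent is harder to predict.

Most rings could survive and the material would still be transformed, because cutting just one linkage in a hundred reduces a 1 MDa hyaluronic acid chain to pieces of roughly 20 kDa. Such fragments barely entangle, give little viscosity and, at modest methacrylation, form networks with many loose ends. That fits soft gels that lubricate poorly, although incomplete curing could contribute.

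The student should compare starting and alkali-treated polymers by size-exclusion chromatography or viscometry. They should then omit the hot alkali, which this methacrylation does not need, and confirm chain length and degree of substitution before repeating the friction tests.

The result most likely reflects polymers degraded during activation, so it cannot show how either native-length polysaccharide performs as a lubricant.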